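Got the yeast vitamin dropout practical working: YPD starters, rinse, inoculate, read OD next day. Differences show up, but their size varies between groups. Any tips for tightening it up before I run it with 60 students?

Standardise the inoculum first, since differences in cell number and YPD carryover are the likeliest source of the spread. Prepare one starter yourself, wash it three times in sterile water or saline, and hand out aliquots at a fixed density. Adding 100 µL at OD600 0.5 to 5 mL gives a starting OD of about 0.01, low enough for cells to exhaust their stored vitamins.

If some dropouts still give weak differences, preincubate the washed cells in vitamin-free medium for four to six hours. Biotin and thiamine are especially prone to carryover and may need an overnight depletion. Make all media from one base, and use disposable tubes with the same volume, shaking and incubation time at 30 °C.

Yeast settles quickly, so have students vortex immediately before both inoculating and reading. They should dilute anything above about OD 0.6, because dense controls read falsely low and shrink the apparent effect.

Give each group duplicates, a complete medium control and an uninoculated blank, then pool results as a percentage of each group's control. Rehearse once on the real class timetable, since slow cultures can catch up, and keep those readings as backup data.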